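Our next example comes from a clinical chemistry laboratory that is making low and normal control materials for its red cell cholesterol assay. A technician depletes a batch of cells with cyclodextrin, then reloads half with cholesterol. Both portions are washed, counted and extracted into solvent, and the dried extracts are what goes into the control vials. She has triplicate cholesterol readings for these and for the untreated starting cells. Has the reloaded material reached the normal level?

Most of you would compare cholesterol per cell with the untreated value, and you would be right. That comparison misleads when it is used to declare living cells recovered, because their rim domains and filterability can remain lost after the total returns. But her product is a dried extract. Solvent erases membrane organization in every sample, and only the amount reaches the vial. So divide each reading by the number of cells extracted, and accept the reloaded batch if it matches untreated within the laboratory's usual tolerance. Microscopy would add nothing.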